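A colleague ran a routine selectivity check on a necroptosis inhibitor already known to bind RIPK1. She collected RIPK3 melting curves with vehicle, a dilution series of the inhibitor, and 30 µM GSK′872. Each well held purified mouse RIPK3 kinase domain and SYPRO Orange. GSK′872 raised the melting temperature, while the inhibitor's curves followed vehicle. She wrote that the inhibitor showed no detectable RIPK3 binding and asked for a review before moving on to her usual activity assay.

Her reading is sound. Unchanged RIPK3 curves mislead when they come from endogenous protein heated inside mouse or human cells. In that format, even GSK′872 gives no detectable shift, so there is no responding control against which to judge a negative. Her wells contained the purified kinase domain, and GSK′872 stabilized it. The assay could evidently report binding, and her sentence can stand for the concentrations tested.

She should finish the analysis normally, trimming each trace after its peak, fitting a Boltzmann sigmoid, and tabulating melting temperatures relative to vehicle. There is no reason to fit an affinity to a flat concentration series.

The activity assay can also go ahead as planned. With ADP detection, she can begin with 10 nM RIPK3 and 10 µM ATP for four hours, taking 1 µM GSK′872 as complete inhibition. If the reference works and her compound is again inactive, she can conclude that it probably does not target the mouse RIPK3 kinase domain.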